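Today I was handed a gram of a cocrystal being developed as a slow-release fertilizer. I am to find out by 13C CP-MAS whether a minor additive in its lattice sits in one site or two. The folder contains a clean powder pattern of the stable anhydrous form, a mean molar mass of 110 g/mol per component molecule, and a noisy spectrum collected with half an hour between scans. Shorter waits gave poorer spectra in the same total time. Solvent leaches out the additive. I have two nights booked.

The repetition rate in CP is set by proton recovery, which unpaired electrons can speed up enormously. A half-hour optimum implies a T1 around 1400 s, so simply using both nights gets me only about fifty scans.

I cannot introduce copper from solution, but I should not need to. Vigorous dry milling with CuCl2 can bring T1 to the order of one second without changing the form. Sensitivity at fixed time goes as 1/√T1, so I might gain thirtyfold. I won't let an estimate from R²/(π²D) discourage me, since even with a good spin-diffusion coefficient D, I would be guessing the domain radius R.

I will mill 200 mg with 4.0 mg of the anhydrous salt (1.6 mol%) for 30 minutes at 30 Hz and keep the rest untouched.

Experience with this is narrow, and my components might bind copper. I will therefore repeat the diffraction first, and retry more gently if peaks appear or move, or a halo develops. Then I will measure saturation recovery from 0.01 to 30 s, with several much longer points, and recycle at 1.3 × T1. Any site ratio will need separate confirmation.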